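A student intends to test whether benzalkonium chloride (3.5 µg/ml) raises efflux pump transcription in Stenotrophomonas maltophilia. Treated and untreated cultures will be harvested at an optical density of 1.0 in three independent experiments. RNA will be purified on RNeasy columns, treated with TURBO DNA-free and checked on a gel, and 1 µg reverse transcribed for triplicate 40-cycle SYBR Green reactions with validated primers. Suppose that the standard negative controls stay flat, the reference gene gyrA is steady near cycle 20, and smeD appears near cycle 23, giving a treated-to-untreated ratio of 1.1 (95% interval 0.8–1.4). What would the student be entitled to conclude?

Because bacterial genes generally lack introns, the primers would amplify genomic DNA just as well as cDNA. A large DNA background in both samples could therefore pull a real difference towards a ratio of 1, and a gel is too insensitive to exclude it.

For that to happen, DNA would have to supply a substantial share of the smeD signal, and it would then appear within a few cycles of 23 in the no-reverse-transcriptase control, one of the standard negatives for this assay. Those controls stay flat through 40 cycles. A gap of 17 cycles corresponds to roughly 100,000-fold less template, so any DNA surviving the column and DNase treatment is far too scarce to affect the ratio.

The comparison is otherwise well founded. The cultures are harvested at the same density, gyrA is steady, smeD amplifies well within the reliable range, and there are three independent experiments. The interval includes no change and is narrow enough to be informative, since it is compatible with a fall of about 20% or a rise of about 40%, but not with a doubling.

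The student may conclude that 3.5 µg/ml benzalkonium chloride produces no detectable increase in smeD transcript at an optical density of 1.0, and that induction beyond about 1.4-fold is unlikely under these conditions.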